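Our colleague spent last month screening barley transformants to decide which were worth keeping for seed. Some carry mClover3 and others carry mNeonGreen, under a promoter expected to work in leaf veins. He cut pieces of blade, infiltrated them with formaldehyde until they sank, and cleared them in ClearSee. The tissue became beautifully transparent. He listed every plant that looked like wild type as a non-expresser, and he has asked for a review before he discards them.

He should keep the plants, because this screen cannot distinguish absent expression from fluorescence lost during processing. Neither sinking nor transparency shows that a reporter was adequately fixed.

In rice blades, survival in ClearSee depends on the exact protein. Ninety minutes of fixation is enough for mTurquoise2, mKOκ and tdTomato, but mClover3 needs surface scraping plus three hours. mNeonGreen is not adequately rescued by scraping or by fixing overnight. This knowledge is qualitative and may not transfer to barley, so it gives him a starting point to test.

His two green reporters need separate routes. For mNeonGreen, he should scrape about 4 cm of living blade, move it into phosphate-buffered saline (PBS) and mount it with the scraped side facing the objective. For mClover3, he should try the following on a known expresser.

1. Keep the blade wet and give its adaxial side two or three strokes with a sharp razor, checking that the veins are unharmed.
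2. Promptly slice 5 mm lengths into 4% formaldehyde, newly prepared from paraformaldehyde, plus 0.1% Silwet L-77.
3. Hold them under vacuum for three full hours at room temperature. Break and restore the vacuum five times at the beginning and once every quarter of an hour.
4. Rinse in PBS for one minute, and repeat.
5. Shake gently at room temperature in ClearSee, which contains 10% xylitol, 15% sodium deoxycholate and 25% urea (w/v). Change it every one to three days. Rice takes four days when young and up to four weeks when older.
6. Image live scraped, just-fixed and cleared portions of that leaf using the same settings and depth, with matching wild type for background.

If cells near the surface shine in life but look weak once cleared, the scraping and fixation need more work. He should rescreen and discard plants only after the preparation has been shown to retain signal.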